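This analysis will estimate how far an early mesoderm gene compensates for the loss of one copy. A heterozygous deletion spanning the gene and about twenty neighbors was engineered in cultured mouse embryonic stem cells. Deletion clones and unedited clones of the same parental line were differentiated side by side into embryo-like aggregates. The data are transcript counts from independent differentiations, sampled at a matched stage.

Most analysts would begin by dividing the deletion mean by the control mean, and we will do exactly that. This ratio can mislead in embryos whose mothers carry a multigene deletion, because altered eggs may raise zygotic expression and exaggerate compensation. Such work needs reciprocal crosses and an estimate from carrier fathers. Our deletion was made in culture, so no carrier mother or egg is involved. We will therefore report the ratio R and the recovered fraction, 2R − 1, for this deletion, with intervals that reflect variation among clones and differentiations.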